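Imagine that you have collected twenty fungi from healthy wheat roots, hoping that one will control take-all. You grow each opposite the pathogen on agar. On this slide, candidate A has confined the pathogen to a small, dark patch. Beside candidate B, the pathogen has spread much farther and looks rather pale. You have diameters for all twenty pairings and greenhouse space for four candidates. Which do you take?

Most of you want A. But which of those two colonies is alive? Your ruler can't tell you. The small one may just be waiting, and the pale one may have been destroyed after it spread.

So ask it to grow again. From every plate, however unimpressive, take a plug of pathogen of the same size and from the same position, and put it on fresh agar. Wait until plugs from pathogen-only plates have grown well. Divide each plug's new growth by theirs and multiply by 100. That's vitality. Near 100, the pathogen has recovered. At zero, it's probably dead, provided your candidate hasn't grown out of the plug instead.

Do this in triplicate with at least two pathogen strains, because killing one promises little about another. Also pair the pathogen with a harmless fungus and with itself. Mere company can shrink a colony substantially, and those plates set your baseline.

Now pick candidates that wreck regrowth in one strain and beat baseline inhibition in the others. Identify them, since some killers cause plant disease themselves. And bring a strong reversible inhibitor along, because we don't know that killing protects wheat better.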